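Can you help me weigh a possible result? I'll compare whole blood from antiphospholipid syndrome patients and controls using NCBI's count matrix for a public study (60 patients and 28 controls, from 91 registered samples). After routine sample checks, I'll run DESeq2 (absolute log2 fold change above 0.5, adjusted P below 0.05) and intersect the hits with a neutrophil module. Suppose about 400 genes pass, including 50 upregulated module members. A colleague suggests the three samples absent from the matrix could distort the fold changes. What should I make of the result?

Let's put the missing samples on the board first. We have 88 of 91, so about 3% are absent. NCBI's pipeline can omit runs that fail its processing or alignment requirements, and their absence doesn't alter anyone else's raw counts. To distort our comparison, they would have to be very unlike the rest of their group.

We can size that up by putting all three in the smaller group, making 31 controls. If all three expressed a gene at twice the control mean, restoring them would raise that mean by about 10%, or roughly 0.13 log2 units. If they expressed none, it would fall by roughly 0.15. Among patients, the shifts would be about half as large. Genes near our 0.5 cutoff could cross it, but erasing even a 0.5 difference would require all three controls to express the gene at over five times the mean. To erase our result, that would have to happen across dozens of module genes, and nothing here suggests it.

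Next we ask what the overlap means. Fifty of 400 is 12.5% of our hits. If, for illustration, the module held 500 of 15,000 tested genes, we would expect about 13 by chance, counting both directions, so we should do that calculation with the real module size. Also, whole blood mixes cell types, and a larger share of neutrophils, especially immature ones, could produce changes of this size. That affects the interpretation, although the expression difference would still be real.

We can therefore take the result at face value: about 400 genes differ between these patients and controls, including 50 neutrophil-associated genes that are higher in patients. The three omissions might change the edges of the list but are very unlikely to change that finding. We should note their identities and groups, report 88 samples analysed, and proceed, describing a neutrophil-associated blood signature without claiming activation per cell.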